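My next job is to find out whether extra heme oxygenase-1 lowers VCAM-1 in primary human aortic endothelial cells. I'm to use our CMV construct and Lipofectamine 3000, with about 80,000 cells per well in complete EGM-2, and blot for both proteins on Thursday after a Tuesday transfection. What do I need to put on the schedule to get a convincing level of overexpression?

If I follow the kit instructions alone, I'll get barely any extra heme oxygenase-1, and an unchanged VCAM-1 band will tell me nothing. More plasmid isn't a dependable rescue for cells plated on Monday. What I need is MRT67307, which gives four to five times as much transgene protein in these cells.

The timing is where I could slip. Pretreating alone won't work, and neither will dosing only while the complexes are on. The drug has to be there afterward, so I'll prepare the replacement medium in advance.

On Tuesday at 10:00, I'll add 5 µM MRT67307, followed at once by complexes carrying 0.2 µg DNA per well. At 14:00, I'll rinse and refeed with complete EGM-2 that also has 5 µM drug. On Wednesday at 10:00, I'll wash it out, since longer exposure brings no more protein. On Thursday at 10:00, I'll lyse.

A TBK1/IKKε inhibitor might shift VCAM-1 by itself, even after washout. I'll therefore give the empty-vector wells both doses and judge VCAM-1 against those.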